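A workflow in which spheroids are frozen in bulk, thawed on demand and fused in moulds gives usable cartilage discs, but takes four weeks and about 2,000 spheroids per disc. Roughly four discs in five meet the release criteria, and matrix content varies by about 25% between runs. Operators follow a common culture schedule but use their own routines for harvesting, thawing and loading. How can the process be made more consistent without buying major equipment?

Standardise harvesting, thawing and loading first, since that is where operators differ. Watch each person do a run, then agree one illustrated procedure with timed steps.

At harvest, fix spheroid age and use strainers to select a narrow size range. Pool each lot before freezing in single-disc aliquots, mixing often because spheroids settle quickly, and keep DMSO exposure constant. Thaw only one or two vials at a time at 37°C, dilute stepwise, and allow a fixed recovery, such as 24 hours, in non-adherent plates.

Check whether anyone thaws straight into serum-free medium. This can kill surface cells, possibly through the sudden protein drop, leaving GAG-poor seams despite good overall viability. Wash in warm, DMSO-free 90% serum, then 50% and 10% for five minutes each, before going serum-free. Compare both routines on one lot, looking for dead rims by confocal live/dead imaging and pale seams with Alcian blue.

Loading is the other likely source of a large gain. Dose by total spheroid volume estimated from a photograph, because a 10% difference in diameter means about 30% in tissue. Use pre-wetted wide-bore tips, a set settling time and the same medium volume per disc. Reserve single lots of growth factor and add ascorbate fresh.

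To locate the remaining variation, have each operator make three discs from one frozen lot, then have one operator compare several lots. Differences between people point to technique, while differences between lots point to the cells or freezing. In that case, qualify each lot with a small fusion test before committing 2,000 spheroids.

Chart post-thaw viability, fusion at 48 hours and final GAG/DNA, with a reference sample in every matrix assay. The early measures may let you restart failing discs weeks sooner.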